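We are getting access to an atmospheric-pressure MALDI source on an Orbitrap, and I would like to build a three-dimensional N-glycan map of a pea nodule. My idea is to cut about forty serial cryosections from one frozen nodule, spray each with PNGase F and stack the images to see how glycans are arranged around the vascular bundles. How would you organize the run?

Settle the tissue preparation before cutting the series, because high mass resolution cannot recover glycans that the section fails to yield. With soybean nodules, fresh-frozen sections give no identifiable N-glycans and formalin-fixed paraffin sections give dozens. That outcome isn't uniform from lab to lab, and pea on your source could be another matter.

Begin with spare nodules from one plant. Image frozen and paraffin sections digested with the same lot of PNGase H+, and compare how many glycans lie on the tissue and in which regions. Add one paraffin slide exchanged into water after retrieval.

For the series, fix for 24 hours in 10% formalin, embed, and collect numbered 7 µm sections. Dewax, rehydrate, steam for 30 minutes in citraconic buffer near pH 3, and go directly to the desiccator. Spray PNGase H+ and digest for two hours at 37°C in a humid chamber. Used with direct drying, it gives more compositions than the water exchange and PNGase F.

Build the stack from a paraffin block unless the frozen spares give equally good maps.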